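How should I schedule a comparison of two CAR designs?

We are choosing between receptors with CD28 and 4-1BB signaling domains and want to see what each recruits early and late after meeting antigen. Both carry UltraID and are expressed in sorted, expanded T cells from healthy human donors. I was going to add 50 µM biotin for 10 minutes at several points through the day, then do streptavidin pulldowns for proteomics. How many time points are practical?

Plan on a few broad windows, because a 10-minute pulse at that dose may yield no detectable labeling in expanded donor T cells. Both receptors could then appear to recruit nothing. Competition from the cells' own demand for biotin is a possible, unproven reason.

First establish a signal with 500 µM biotin for 16 hours at 37°C. For the time course, give separate cultures 500 µM for about 2 hours each, say at 0–2, 2–4 and 4–6 hours after antigen. Leave them in ordinary biotin-containing medium throughout, as withdrawal can provoke stress and inflammatory responses. Use a water-based stock and wash well before lysing.

These settings have little validation across baits, so pilot both 50 and 500 µM at 2 and 16 hours. Include no-added-biotin samples, untransduced cells and an inert fusion at matched activation. Take the least exposure that gives a distinct receptor pattern without altering viability, CD69 or cytokines. Measure total lysates too, since antigen changes protein abundance.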